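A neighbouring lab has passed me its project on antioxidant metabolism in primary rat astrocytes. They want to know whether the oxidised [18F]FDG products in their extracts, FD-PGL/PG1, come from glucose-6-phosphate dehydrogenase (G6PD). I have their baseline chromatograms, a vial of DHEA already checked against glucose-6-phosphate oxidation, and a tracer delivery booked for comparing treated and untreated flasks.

Above all, I must deplete G6PD in one set of astrocytes and hexose-6-phosphate dehydrogenase (H6PD) in another, then label them alive beside transfection controls. I will allow about 72 hours, letting immunoblots of both enzymes decide the day. Only a smaller peak after knockdown justifies naming its source.

The booked comparison could mislead me on its own. A drug that slows oxidation of the natural substrate may send the fluorinated products the opposite way. My provisional expectation is more FD-PGL/PG1 and more uptake with DHEA or G6PDi-1, much less FD-PGL/PG1 after G6PD depletion, and little change after H6PD depletion. That picture comes from limited cancer cell work, and other groups' findings are mixed, so I will check both drugs in astrocytes.

Every flask gets an hour of tracer at 1 g/L glucose. After anion-exchange radio-HPLC, I will pool the lactone and acid areas and divide by the sum of all peaks.

For lysates, I will run FDG-6-phosphate and glucose-6-phosphate separately at 30 mM with 0.6 mM NADP+, comparing drug and vehicle at 340 nm.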